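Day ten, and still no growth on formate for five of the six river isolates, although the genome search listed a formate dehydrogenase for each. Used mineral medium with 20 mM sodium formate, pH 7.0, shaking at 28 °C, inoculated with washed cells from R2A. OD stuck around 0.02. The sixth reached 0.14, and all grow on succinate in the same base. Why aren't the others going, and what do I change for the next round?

Most likely those five can't assimilate formate. Many heterotrophs use formate dehydrogenase only for energy, so check their genomes for a complete Calvin cycle, serine cycle or reductive glycine pathway. Otherwise, they may lack metals that succinate growth doesn't require, or find 20 mM inhibitory.

The hits could also be NuoG, a similar complex I subunit common in aerobes. Align each molybdenum-type hit with E. coli FdhF and require the metal-binding cysteine or selenocysteine at FdhF position 140.

Next round, try 5 and 20 mM formate with vitamins, 1 µM molybdate and 0.1 µM each of tungstate and selenite. Buffer with 30 mM MOPS, since formate consumption raises pH. Include 2 mM succinate with and without formate, no-carbon controls, and the sixth isolate as your provisional positive.

Measure formate loss, starting with your current supernatants. Consumption with extra yield on succinate, but no growth alone, points to an auxiliary energy source. If none disappears, try anoxic cultures with nitrate and a little succinate.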